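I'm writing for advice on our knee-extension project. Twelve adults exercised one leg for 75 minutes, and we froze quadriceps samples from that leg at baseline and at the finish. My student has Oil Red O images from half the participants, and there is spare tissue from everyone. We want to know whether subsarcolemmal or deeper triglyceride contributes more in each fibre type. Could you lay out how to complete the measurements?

Switch to BODIPY 493/503 for all twelve people, including those already imaged. This matters more than any refinement below. Oil Red O tends to show only half as many droplets, or fewer, and places more of the lipid near the membrane. Its background may obscure droplets, and it may pick up membrane lipids. A loss spread across the fibre can then appear purely subsarcolemmal, and adding participants would only make that misleading answer more precise.

Mount each person's baseline and final cryosections side by side. After fixation and labelling for fibre type and laminin, incubate in BODIPY for 20 minutes in darkness. Book the microscope for that day or the next, as counts can decline by about a quarter within a few days. Excite at 488 nm and document the collection window. A 570–650 nm window lies well beyond the green peak but is thought to favour triglyceride.

From the laminin outline, draw a 2 µm band, which may match the subsarcolemmal pool more closely, and repeat at 5 µm. Treat the remainder as central. Keep thresholds uniform and obtain content as 100 × stained area / region area, along with droplet size and density. Test the region-by-time interaction for each fibre type, since significance in just one region does not establish a difference.

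Take 13 fibres per type per biopsy as a starting minimum, and adjust it by repeated subsampling of a bigger pilot. Remeasure identical fibres in serial sections and confirm that the exercise effect exceeds 100 × SD / mean, for which about 6% is a reasonable benchmark.

This advice has a narrow evidence base in lean men, and BODIPY may have biases too. Compare it with your student's images, and verify any strong regional claim by electron microscopy. The existing images remain useful for whole-fibre trends, but do not pool values across dyes.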